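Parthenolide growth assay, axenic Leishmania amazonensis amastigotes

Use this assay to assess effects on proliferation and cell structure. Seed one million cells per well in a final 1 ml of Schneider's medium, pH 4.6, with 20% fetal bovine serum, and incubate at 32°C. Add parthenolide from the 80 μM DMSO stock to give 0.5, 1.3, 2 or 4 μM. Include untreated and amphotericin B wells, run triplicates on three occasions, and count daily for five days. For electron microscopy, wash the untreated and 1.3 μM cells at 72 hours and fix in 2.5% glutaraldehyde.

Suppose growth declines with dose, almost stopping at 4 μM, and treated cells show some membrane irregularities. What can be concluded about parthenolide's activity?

The solvent would ordinarily be a minor concern, but its importance depends on the dilution, and this stock is only 80 μM. Reaching 0.5, 1.3, 2 and 4 μM in 1 ml requires 6.25, 16.25, 25 and 50 μl. The wells therefore contain about 0.6%, 1.6%, 2.5% and 5% DMSO, with solvent rising in exact proportion to drug.

Leishmania cultures generally tolerate up to roughly 0.5 to 1% DMSO. Several days at 2.5% could well slow growth, and 5% could plausibly come close to stopping it without any parthenolide. The electron microscopy sample spends 72 hours in 1.6% of a membrane-active solvent and is compared with cells that received none, so modest membrane irregularities are also ambiguous. Neither untreated nor amphotericin B wells separate these effects, and repeating the assay reproduces the same confounding.

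Parthenolide is a thiol-reactive compound and may well be active at these concentrations. Inhibition at 0.5 μM, where the solvent is lowest, would be suggestive, but its share of the overall response cannot be recovered from these data.

The result shows only that parthenolide and DMSO together inhibit growth, with solvent probably contributing substantially at the upper doses. It supports neither an IC50 nor a drug-specific membrane effect. The assay should be repeated from a stronger stock, such as 4 mM, with every well adjusted to 0.1% DMSO and a matching vehicle control for both counting and microscopy. If 80 mM was intended, the solvent would be negligible, so the stock record is worth checking first.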